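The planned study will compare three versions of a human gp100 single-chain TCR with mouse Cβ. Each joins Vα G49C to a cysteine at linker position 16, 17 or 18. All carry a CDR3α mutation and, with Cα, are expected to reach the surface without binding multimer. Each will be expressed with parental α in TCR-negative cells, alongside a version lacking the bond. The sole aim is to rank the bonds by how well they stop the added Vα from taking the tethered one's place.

**Choice of assay.** A test with α and no β can overstate mispairing when it is used to judge a construct's prospects in T cells, because full-length human β can remove most pairing with human α. This study only screens stabilizing changes. Giving α unopposed access suits that aim, and adding β could push all the variants toward background and obscure their differences. The assay will run as planned.

**Controls.** Each variant will be checked with Cα for surface Vβ and absence of multimer binding. A variant that fails to express will not be counted as stabilized. RNA amounts and reading times will be matched.

**Outcome.** For each variant, multimer intensity with Cα will be subtracted from intensity with parental α. That difference will be divided by the corresponding difference for the version lacking the bond. Lower ratios indicate less Vα replacement. They will not be presented as pairing frequencies in T cells.

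**Decision.** The well-expressed variant with the lowest ratio across replicates will be ranked first.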